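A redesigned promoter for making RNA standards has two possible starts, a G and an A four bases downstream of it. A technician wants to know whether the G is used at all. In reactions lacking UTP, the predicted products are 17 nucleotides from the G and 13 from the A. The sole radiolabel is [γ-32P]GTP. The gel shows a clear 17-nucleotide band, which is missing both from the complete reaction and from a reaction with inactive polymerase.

A chain starting at s and stalling before p has length p − s. A downstream chain that leaks onward to a stop at p + 4 has length (p + 4) − (s + 4), exactly the same. With body labeling, such a band would therefore be ambiguous.

However, only a chain's first nucleotide keeps its γ phosphate. With [γ-32P]GTP, A-started chains stay invisible however far they travel, and the blank inactive-enzyme lane argues against kinase labeling. The visible 17-mer thus begins with G, and the straightforward reading holds: the upstream start is used.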